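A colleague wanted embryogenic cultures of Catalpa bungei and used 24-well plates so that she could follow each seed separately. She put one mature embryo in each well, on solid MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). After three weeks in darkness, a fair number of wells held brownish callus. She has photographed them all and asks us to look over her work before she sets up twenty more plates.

The callus is brown, and it grew on 2,4-D with hardly any cytokinin. In mature embryos of this species, such tissue tends to die on subculture, so more plates would probably just multiply the losses.

She can keep the wells but should fill them with MS containing 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). After 20 days in darkness at 25°C, she can hope for green callus on roughly half the explants. She should save the green, compact pieces, even though general protocols favor yellow, friable ones.

Embryogenic tissue takes two more media. The first is DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. Whatever turns yellow-green then goes onto 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, where a minority should become embryogenic.

Support for these recipes is limited to one genotype, so I would follow a few plates through to embryos before scaling up.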